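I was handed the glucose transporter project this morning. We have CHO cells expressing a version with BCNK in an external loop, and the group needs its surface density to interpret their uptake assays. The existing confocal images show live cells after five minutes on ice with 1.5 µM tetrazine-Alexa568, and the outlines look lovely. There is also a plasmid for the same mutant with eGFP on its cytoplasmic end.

What fraction am I actually seeing? I could calculate it from a solution rate constant, but cell surfaces don't behave that way. They label quickly for a minute or two and then crawl. I should expect perhaps a fifth, which would make each transporter look five times too active if I assumed full labeling.

Could I push harder? Longer or warmer incubations buy little, and going much beyond our dose could damage the cells for a modest gain. Even a plateau wouldn't prove completion.

So I need the eGFP construct. I'll measure brightness B, meaning count rate per particle, for both fluorophores by solution correlation spectroscopy at my imaging settings. The dye first gets 30 minutes with 500-fold excess BCNK to remove quenching. Then I'll collect unsaturated photon-counting images of 25 cells and use one membrane mask for both colors.

Each N is mean counts / (dwell time × B). My efficiency is 0.8 × N(dye)/N(eGFP), and I'll divide dye density by that.

Labs disagree about these yields, so anyone using these notes should check that fifth in CHO cells.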